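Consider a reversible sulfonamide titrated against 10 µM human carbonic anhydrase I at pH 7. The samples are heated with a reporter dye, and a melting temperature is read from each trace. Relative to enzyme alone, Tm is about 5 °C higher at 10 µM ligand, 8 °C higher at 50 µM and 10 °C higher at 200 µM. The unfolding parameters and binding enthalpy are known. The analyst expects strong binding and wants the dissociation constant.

The natural first choice is to fit every point to the equilibrium ligand-depletion model, and here that is correct. It becomes misleading when Tm jumps at one equivalent and then stays flat, as can happen with picomolar ligands, possibly through slow dissociation. Such curves call for anchoring at the stoichiometric point and checking at a second pH.

In this example, Tm is still climbing at twenty equivalents, as equilibrium predicts. Fix the known thermodynamic parameters, fit the entire titration, and report Kd with its temperature and pH.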